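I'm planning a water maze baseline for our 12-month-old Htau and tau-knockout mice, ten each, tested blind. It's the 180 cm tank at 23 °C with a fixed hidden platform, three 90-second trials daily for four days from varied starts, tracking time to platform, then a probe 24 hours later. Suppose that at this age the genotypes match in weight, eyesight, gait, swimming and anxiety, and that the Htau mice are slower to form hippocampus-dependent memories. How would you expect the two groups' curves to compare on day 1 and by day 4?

I'd expect the curves to start close together on day 1, then separate, with the Htau mice taking longer to reach the platform by day 4. At first neither group knows where it is, so both search widely, although the knockouts may edge ahead by the third trial. With practice both should improve, but the Htau curve should fall more slowly, because finding a hidden platform from varied starts depends on hippocampal memory. Could the longer times just reflect poorer movement? That would require slower or clumsier swimming, and your groups match in swimming and gait, as well as eyesight and anxiety. So I'd read the gap as slower spatial learning.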